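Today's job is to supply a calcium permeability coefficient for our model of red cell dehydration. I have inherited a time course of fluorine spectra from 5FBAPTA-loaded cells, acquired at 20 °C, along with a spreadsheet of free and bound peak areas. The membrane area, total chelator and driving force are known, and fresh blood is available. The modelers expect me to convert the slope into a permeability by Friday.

My permeability will inherit any error in uptake, and these areas probably give only a lower bound. At 20 °C, about a third of the chelated calcium goes unseen, apparently because its complex sticks to protein.

I will repeat the time course, wash without calcium, lyse, and acquire at 37 °C. The broad area near 7.3 ppm, P, belongs with the bound area, B. With F as the free area, my slope must come from total chelator × (B + P)/(F + B + P). That one-third estimate rests on little evidence, so I will fit P instead of rescaling the spreadsheet.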